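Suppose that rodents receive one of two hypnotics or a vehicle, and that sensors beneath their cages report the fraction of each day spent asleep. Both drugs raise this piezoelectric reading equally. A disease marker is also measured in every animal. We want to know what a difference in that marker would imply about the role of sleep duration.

Each reading combines detected sleep with misclassified wakefulness. For true sleep fraction S, it equals M = sensitivity × S + (1 − specificity) × (1 − S). Define the bias as b = M − S. Subtracting vehicle gives ΔM = ΔS + b(drug) − b(vehicle).

Equal ΔM thus implies equal ΔS only when both drugs share one bias. A sedating antihistamine can break that condition, because motionless waking lowers specificity. We must therefore measure S by EEG/EMG under every treatment and confirm closely equivalent sleep before excluding duration as the cause.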